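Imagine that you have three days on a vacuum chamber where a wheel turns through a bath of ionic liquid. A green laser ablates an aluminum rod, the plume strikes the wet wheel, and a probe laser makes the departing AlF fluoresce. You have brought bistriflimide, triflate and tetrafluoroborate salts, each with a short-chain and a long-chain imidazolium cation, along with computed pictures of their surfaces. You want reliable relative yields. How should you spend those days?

Your signal arises when an aluminum species reaches fluorine, removes it, and escapes as AlF. A computed surface speaks only to the first event. Competing reactions and loss of product can intervene, which is probably why changing the anion can change the yield more than tenfold. Triflate and bistriflimide both offer CF₃ groups, but expect triflate to give a tenth as much AlF or less. Tetrafluoroborate shows far less fluorine and still keeps up with bistriflimide.

So begin with measured responses. Call the signal relative to the same cation's bistriflimide r, and write down 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. If nobody has measured your anion, do a trial run, prepared for the exposure estimate to be over ten times too high.

Now divide up your days. Averaging grows as 1/r when the signal's own shot noise limits you, and as 1/r² when background does. With r at 0.07, each reference minute becomes about fourteen minutes or over three hours.

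Start the weak liquid high, near 42 J/cm² at 532 nm. Switch back and forth with the reference at that same fluence. Integrate across ablation–probe delay, and stop before molecules come back off the walls. Should a yield be puzzlingly small, obtain the liquid elsewhere, verify it by proton and fluorine NMR, and measure again.

What about the long chains? They reduce yield less than your pictures suggest, probably because projectiles with several electronvolts pass through them. Test this at two fluences against two limits: bulk fluorine number density, and the fluorine fraction of accessible area on atoms first touched by a 0.18 nm radius sphere dropped along the beam. Ratios that approach the surface limit as you lower the fluence suggest shallower sampling. Ratios far below both tell you to suspect chemistry.

Finally, our knowledge here is slim: three anions, two cations, one machine, and an unidentified reactant. Recheck the ratios yourselves, and do not carry them over to different projectiles or fluorinated cations.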